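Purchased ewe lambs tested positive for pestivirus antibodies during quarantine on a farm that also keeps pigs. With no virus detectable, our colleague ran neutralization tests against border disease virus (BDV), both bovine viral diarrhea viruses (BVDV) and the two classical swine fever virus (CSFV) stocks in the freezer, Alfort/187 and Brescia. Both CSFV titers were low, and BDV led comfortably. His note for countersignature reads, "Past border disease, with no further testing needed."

I would not countersign yet. Both of his CSFV stocks are genotype 1, so their agreement offers little reassurance. A CSFV-related ovine pestivirus can leave exactly this profile, with its strong cross-reaction appearing only against genotype 2. BDV may have come first simply because the better match was absent.

The rerun, and future first-round panels, should replace Brescia with Diepholz and Catalonia01, both genotype 2. Keep the other viruses, make sure there are two BDVs including a local isolate, and request the ovine virus. Take all titrations to endpoint together. For every lamb, compare species using their highest individual strain titers, and look for a lead of at least fourfold shared across the group.

If BDV still leads, he can write "probable BDV." If genotype 2 has that lead over BDV and BVDV, the ovine relative is suspected, and the veterinary authority must rule out actual swine fever. Experience with this profile is slight, particularly for older or mixed infections, so any RNA recovered later should be sequenced.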